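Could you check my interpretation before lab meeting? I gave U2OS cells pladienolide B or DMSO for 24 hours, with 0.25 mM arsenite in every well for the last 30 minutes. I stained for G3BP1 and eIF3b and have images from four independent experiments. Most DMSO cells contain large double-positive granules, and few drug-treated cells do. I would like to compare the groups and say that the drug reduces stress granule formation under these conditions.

The arsenite in every well is what makes your comparison work. Splicing inhibitor experiments mislead when cells are unstressed, because controls have no granules to lose and drug-induced G3BP1 puncta may be other assemblies. Your controls contain canonical granules, complete with eIF3b, so a decrease means what it appears to mean.

Go ahead as planned. Score the images blind with one threshold, calculate the percentage of positive cells per experiment, and compare the four paired values. If the counts match your impression, report that pladienolide B suppresses arsenite-induced stress granules.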